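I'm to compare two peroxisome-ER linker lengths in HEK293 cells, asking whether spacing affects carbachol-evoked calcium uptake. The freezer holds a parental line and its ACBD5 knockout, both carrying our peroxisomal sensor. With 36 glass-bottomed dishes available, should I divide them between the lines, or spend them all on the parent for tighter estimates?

I'd be installing a connection that the parent already builds, and topping up an existing supply tends to undersell what is added. Bacteria already pouring out the iron scavenger pyoverdine similarly hide the fact that extra pyoverdine can induce its own synthesis.

Here, native ACBD5 contacts might make unequal tethers look equivalent, however small my error bars. HeLa cells can respond to both constructs normally yet be rescued by only one after depletion. I can only suspect that in HEK293.

I'll use both lines, each with both tethers and a non-bridging control, and test the line-by-tether interaction. Swapping linkers can also change targeting and move peroxisomes, so matching expression won't isolate spacing. I'll match cells on tether signal at peroxisomes and their distance from the nucleus.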